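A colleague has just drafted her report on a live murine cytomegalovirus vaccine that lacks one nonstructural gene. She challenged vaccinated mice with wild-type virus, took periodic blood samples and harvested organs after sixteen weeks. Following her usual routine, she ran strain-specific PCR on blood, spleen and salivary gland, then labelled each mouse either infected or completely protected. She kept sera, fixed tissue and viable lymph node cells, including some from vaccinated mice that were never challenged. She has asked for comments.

Signing off these two labels could count mice that contained an infection as mice that never had one. Sixteen weeks is ample time for virus to drop below detection, and occasional bleeds can miss it. The protein deleted from the vaccine offers another record of infection, so I recommend the following revision.

First, retain confirmed challenge viraemia as the definition of overt infection. Compare antiviral titres before and after challenge, remembering that an unchanged titre cannot rule infection out.

Second, obtain 15-residue peptides, overlapping by 11, across the deleted protein. Omit any portion the vaccine retains. The argument fails if the vaccine expresses those epitopes or has regained the gene.

Third, culture node cells from every mouse for roughly 14 hours with 5 µg/ml peptides, costimulation and a secretion blocker. Measure IFN-γ, TNF-α and IL-2 in CD3-positive CD4 and CD8 cells. Subtract the medium-only percentage for each cytokine combination. A net 0.01% is a starting cutoff, to be raised if cells are scarce or her unchallenged vaccinees exceed it.

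Fourth, stain spleen and salivary gland with an antibody specific for the missing protein. Score coded slides against uninfected, vaccine-only and challenge-only tissue, watching for diffuse signal as well as foci. A clean slide does not cancel a T cell response, which may outlive the antigen.

Finally, rebuild the table. Mice without viraemia but with reproducible marker-specific T cells, staining or trace challenge nucleic acid belong in a separate row for probable controlled or cleared infection. Concordant assays strengthen that assignment. Mice with valid negatives throughout and no antibody boost show no evidence of infection, while otherwise negative mice with absent or equivocal results remain indeterminate.

The approach rests on slender SIV evidence, and its accuracy in mice is unknown. She should confirm that known infected mice of her strain respond to these peptides. Traces do not demonstrate continuing replication, and even the negative row cannot be labelled completely protected.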